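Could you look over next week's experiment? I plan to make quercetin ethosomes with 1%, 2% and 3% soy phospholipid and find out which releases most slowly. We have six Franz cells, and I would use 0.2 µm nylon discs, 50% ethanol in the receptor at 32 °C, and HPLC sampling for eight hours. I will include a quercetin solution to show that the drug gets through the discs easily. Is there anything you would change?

Change the discs to PTFE. That matters more than anything else here. In this system, nylon slows a formulation with 2.7% phospholipid about threefold relative to PTFE, turning the fastest releaser into the slowest. Your control would give no warning from its rate, because dissolved quercetin crosses both materials about equally fast. You could end up crediting the vesicles with a delay supplied by the disc.

1. Get hydrophobic 0.2 µm PTFE and soak it for one hour in ethanol and water, 50:50 by volume, so that the pores are wetted.

2. Mount the wet discs over your 50% ethanol receptor, clear any bubbles underneath, and bring the stirred cells to 32 °C.

3. Load equal quercetin doses and cover the donors against evaporation. Run all three ethosomes and the solution in at least triplicate, spreading each preparation across your runs.

4. Sample often enough in the first two hours to see the lag, then hourly. Replace each withdrawal with fresh medium, and add the withdrawn drug back into your cumulative totals.

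5. Plot cumulative amount per area against time. Take the slope of the straight portion as the rate and its intercept on the time axis as the lag.

6. Remove leftover donor, cut up each disc, sonicate it in 1 mL of ethanol for 15 minutes, and assay the extract for retained quercetin. Keep nylon syringe filters away from your samples.

Don't try to justify the nylon with a pilot on your 1% preparation. Near that lipid level, nylon rates match PTFE or fall only about a fifth short, which clears none of the richer recipes.

PTFE holds less quercetin and gives shorter lags. That falls short of proving its ranking accurate, but it makes PTFE the better choice. Pick your slowest ethosome from the PTFE rates, and report lag and retention beside them.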